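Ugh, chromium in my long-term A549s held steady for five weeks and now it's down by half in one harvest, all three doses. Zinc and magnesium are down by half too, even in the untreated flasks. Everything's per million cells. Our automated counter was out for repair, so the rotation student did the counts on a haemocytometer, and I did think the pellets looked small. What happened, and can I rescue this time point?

The cells were almost certainly overcounted about twofold. Zinc and magnesium halving even in controls, together with small pellets, points to the denominator.

Ask the student for the raw tallies and arithmetic. Look for a trypan blue factor applied twice or without dilution, or the wrong number of squares. Cells per mL should equal the mean per large square times dilution times 10,000. If you find the slip, recalculate and keep the point.

Otherwise, express chromium relative to magnesium across all harvests, provided magnesium was previously steady across doses. Protein or DNA from a saved aliquot also works. Flag the renormalisation rather than simply doubling the values.

If those counts also set your reseeding, check the current flasks, which may be at half density.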